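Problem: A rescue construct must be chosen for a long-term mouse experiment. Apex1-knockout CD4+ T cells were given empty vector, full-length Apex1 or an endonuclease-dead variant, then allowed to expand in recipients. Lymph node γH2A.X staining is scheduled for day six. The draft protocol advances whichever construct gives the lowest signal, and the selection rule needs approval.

Solution: Change the rule, because it is likely to select a failed rescue. Proliferating wild-type T cells are strongly γH2A.X-positive. Apex1-deficient cells tend to be dim, plausibly because they incise fewer lesions and cycle poorly. Successful rescue should therefore raise staining toward the wild-type level. Advance the construct that restores division, reduces apoptosis and clears abasic sites in an aldehyde-reactive probe assay. Expect full-length Apex1 to qualify. Because the staining pattern is not consistent across labs, first confirm that your empty-vector cells are dimmer than co-transferred wild-type cells.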